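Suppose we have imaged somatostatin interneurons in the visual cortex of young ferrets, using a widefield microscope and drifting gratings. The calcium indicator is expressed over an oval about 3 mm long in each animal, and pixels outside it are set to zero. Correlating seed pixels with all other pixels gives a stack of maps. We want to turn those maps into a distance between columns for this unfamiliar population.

Write a map as C = M(b + P), where M is one inside the oval and zero outside, b is broadly shared correlation, and P is any periodic pattern. Convolution with a wavelet ψ of wavelength λ is linear, so

W(λ) = b(M ∗ ψ) + (MP) ∗ ψ.

The fit selects the λ that maximizes |W|. Now remove the columns by setting P = 0. The first term survives wherever the wavelet overlaps the border, so a best wavelength still exists. Because b only scales that term, the winner depends on the mask and fit settings. Similar ovals will therefore give consistent answers without any columns.

This case supplies the null. Fill each ferret's mask with a nonzero constant, fit it identically and calculate d = λ(real) − λ(null) from that animal's mean wavelengths. Mean subtraction erases a constant, so in that case substitute a smooth, nonperiodic decay with matched noise. Test d against zero across ferrets and report its confidence interval. Claim a spacing only if d departs from zero and patches visibly repeat. Otherwise it remains unresolved, since b might swamp P or both terms might favor the same wavelength.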